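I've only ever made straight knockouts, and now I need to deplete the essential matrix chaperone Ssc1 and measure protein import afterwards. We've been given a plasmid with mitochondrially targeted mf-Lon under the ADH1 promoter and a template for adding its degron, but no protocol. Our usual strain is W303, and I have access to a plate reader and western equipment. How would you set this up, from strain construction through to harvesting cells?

Keep ADH1 and use adenine as the switch. In ade2 W303, mf-Lon depletes its targets once adenine runs low, so log-phase or YPAD cultures may show nothing.

1. Confirm your W303 is ade2 and integrate Lon. Keep adenine high throughout construction, because premature Ssc1 degradation could kill cells or select suppressors.
2. PCR-tag one SSC1 copy in the diploid with a C-terminal FLAG, degron and stop codon. Sequence, dissect and confirm normal uninduced growth and Ssc1 levels. If degradation leaks, put Lon under estradiol control too.
3. Grow in synthetic medium with 50 mg/L adenine to OD 1.2 to 1.5, alongside tag-only and Lon-only controls. Wash and resuspend all at OD 3 with 1% glucose and 0 to 2 mg/L adenine. Follow growth and blot at 0, 2, 4, 6 and 8 hours.
4. Harvest once Ssc1 falls by about 80%, probably around 4 hours. Harvest controls simultaneously, since starvation itself changes mitochondria.
5. Blot for Hsp60 precursor, or isolate mitochondria for Su9-DHFR import, checking membrane potential.

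Lon itself needs Ssc1 for import, so depletion may plateau. If so, use temperature-sensitive ssc1-3.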